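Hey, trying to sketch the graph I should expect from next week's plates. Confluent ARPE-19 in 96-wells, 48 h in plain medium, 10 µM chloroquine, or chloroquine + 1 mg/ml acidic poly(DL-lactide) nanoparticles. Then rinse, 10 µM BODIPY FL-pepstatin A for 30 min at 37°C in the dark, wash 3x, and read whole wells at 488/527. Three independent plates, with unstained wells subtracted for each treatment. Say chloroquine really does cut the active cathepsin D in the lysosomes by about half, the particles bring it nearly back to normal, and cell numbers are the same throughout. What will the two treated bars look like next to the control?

With the control at 100%, draw chloroquine at roughly 50–65% and chloroquine plus particles at roughly 90–100%. You should get a clear dip and a nearly complete recovery.

Pepstatin A binds the active site of cathepsin D, and binds best at acidic pH. Chloroquine raises lysosomal pH, so less probe stays bound through the washes. The particles reach the lysosomes and release lactic acid as they hydrolyse, which brings back both the acidity and the binding. With equal cell numbers, the well readings should follow those changes, and your matched unstained wells take care of any autofluorescence or scatter from the treatments.

Since a plate reader can't see where the dye is, I did consider probe lingering in membranes or other compartments. To hide the pattern, that would have to supply most of the signal, or rise with chloroquine enough to replace what was lost. Neither is likely, because RPE cells are rich in cathepsin D, pepstatin binds it very tightly, and three washes remove much of the loosely held probe. Even if a quarter of the control signal were nonspecific background shared by all the wells, halving the rest would give about 63%. That makes the dip a little shallower, which is why my range runs above 50%.

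Normalise each plate to its own control, and plot the mean of the three plates with the individual points showing.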